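Seeing a strong calcium response, a hasty reader might decide that an adrenergic receptor's "uncoupling" mutation had removed something irrelevant. In fact the overexpressed mutant is impaired but partly functional, and amplification probably makes that remainder look impressive.

The same reader might call a DNA damage response independent of the regulator p53 because the mouse cells contain its inhibitor, large T. Yet sustained damage still induces p53 targets, probably by activating some of the restrained protein. Both readings confuse weakened with absent.

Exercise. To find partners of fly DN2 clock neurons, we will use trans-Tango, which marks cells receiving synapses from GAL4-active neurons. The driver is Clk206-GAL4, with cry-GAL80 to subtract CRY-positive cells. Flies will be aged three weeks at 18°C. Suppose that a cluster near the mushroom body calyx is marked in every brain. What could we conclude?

Solution. The attribution requires every alternative source to be inactive, but a partly inhibited source can still feed a sensitive detector. GAL4 under GAL80 matches p53 under large T, while trans-Tango, like the calcium assay, amplifies what remains. The DN2 partner list will tend to be too long, however reproducible it looks.

We could conclude only that the cluster is a candidate partner of some GAL4-active cell. GAL80 can fail in whole groups expressing its namesake gene. Here s-LNvs and DN1as remain labeled, and DN1as branch around the calyx.

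Keep all parent cell types under consideration until counterstained brains show them silenced. Inventory the starter somata, and account for the known s-LNv and DN1a arbors before assigning any fibers to DN2s. Give most weight to partners that recur with independent, cleaner DN2 drivers.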